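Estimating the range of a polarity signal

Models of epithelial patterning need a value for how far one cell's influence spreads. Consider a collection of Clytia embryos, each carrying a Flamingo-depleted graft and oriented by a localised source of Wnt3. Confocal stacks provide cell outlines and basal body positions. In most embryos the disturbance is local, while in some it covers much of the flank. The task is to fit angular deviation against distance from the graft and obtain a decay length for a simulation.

Decide which grafts have merged fully with the host before fitting anything. A graft that remains a protruding rosette can behave as an aboral pole regardless of Flamingo, and the host relays its influence over long distances. Even a few such embryos can dominate the tail of the curve and inflate the decay length.

Reconstruct the actin surface of uncompressed specimens, since projections conceal height. Without viewing basal bodies, set aside grafts showing a bulge, a rosette or a smooth rim of elongated cells, judged against ungrafted epithelium. Do likewise for matched control grafts and report both frequencies.

For the remainder, measure θ = atan2(Δy, Δx) from apical centroid to basal body, counting displacements below 1 µm separately as unpolarised. Fit deviation from the oral direction for each embryo and each side of the graft. Flamingo loss is expected to reverse aboral neighbours and spare oral and lateral ones, so averaging around rings dilutes it. Account for distance from the Wnt3 source, whose proximity can conceal reversal.

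These expectations rest on few observations. Check the fitted range in flat clones produced by injection.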